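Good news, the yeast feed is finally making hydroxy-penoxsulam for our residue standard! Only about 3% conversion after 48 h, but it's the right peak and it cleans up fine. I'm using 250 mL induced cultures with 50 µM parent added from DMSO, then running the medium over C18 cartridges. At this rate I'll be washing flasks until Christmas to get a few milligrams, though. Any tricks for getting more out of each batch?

I'd try concentrated cells at a controlled, mildly acidic pH first. Penoxsulam is a weak acid with a pKa near 5.1, so uptake may well be limiting, and it should enter more easily when less of it is ionized. Resuspend induced cells in a fifth to a tenth of the volume, and compare 2 mL portions in citrate phosphate buffer at pH 4.5, 5.5 and 6.5. Supply 2% galactose if you're using a GAL promoter, and shake hard, since dense cells quickly run short of oxygen. Watch for precipitation, because solubility drops at low pH.

Efflux is the next suspect, so try a pdr5 or multiple pump deletion strain if you can borrow one. To see whether that's worthwhile, compare intact cells with an equivalent amount of lysate given 1 mM NADPH at pH 7.4. Much faster turnover in lysate points to access. If both are slow, work on the enzyme by inducing at 20 to 25 °C with 0.5 mM 5-aminolevulinic acid and making sure it has a suitable reductase partner. Sample at 6, 24 and 48 hours too. An early plateau calls for more sugar or fresh cells, while a steady climb means you can run longer.

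You may also have product left in the pellet, so extract one with acetonitrile. Acidify the medium to about pH 3 before the C18 step, after checking stability on a small sample, and test the flow-through for losses. Save the unreacted parent and feed it again.

Each flask currently makes about 0.19 mg, so 3 mg takes roughly 4 L before purification losses. Even without improvement, that's one fermenter run or ten 2 L baffled flasks holding 500 mL each. If lysate wins by a wide margin, scale that up with an NADPH regenerating system. And if your product is the usual O-demethylated 5-hydroxy-penoxsulam, ask standards suppliers or the manufacturer first, since buying it would also save you establishing its purity.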